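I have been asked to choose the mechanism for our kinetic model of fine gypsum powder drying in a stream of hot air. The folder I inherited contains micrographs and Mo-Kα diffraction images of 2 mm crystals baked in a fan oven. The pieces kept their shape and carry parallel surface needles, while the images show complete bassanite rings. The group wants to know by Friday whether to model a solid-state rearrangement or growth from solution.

The rings tempt me to choose growth from solution, but they describe the inside of a large crystal, and my model describes powder. Even at 1–2 mm, gypsum apparently traps its own water, dissolves internally and precipitates randomly oriented bassanite. The fan cannot reach that water. The needles cannot settle the choice either, since they show only surface habit.

Above all, I need material ground before heating. I will pass it through a 35 µm sieve, heat it uncovered at 130 °C for an hour, and estimate conversion as percentage mass loss divided by 15.7. After storage under dry nitrogen, it goes onto carbon-coated grids from absolute ethanol.

Then I will take brief electron diffraction exposures across several grains. Single-crystal bassanite spots from porous, formerly single grains would favour the solid-state model. I must index any new rings, because the beam can produce CaO.

Nobody has given me a crossover size, so coarser feed will need a thickness series measured by one technique. If our air stream is humid, I must test that condition too.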